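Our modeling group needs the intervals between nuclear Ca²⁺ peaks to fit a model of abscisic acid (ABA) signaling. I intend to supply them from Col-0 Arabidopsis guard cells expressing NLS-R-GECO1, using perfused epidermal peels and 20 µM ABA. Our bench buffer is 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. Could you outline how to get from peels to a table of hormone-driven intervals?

Your intervals will be useful only if the peaks belong to ABA, so the key is to leave CaCl₂ out of the buffer when you record the baseline. In perfused Arabidopsis peels, guard cell nuclei fluctuate before ABA is given, and this activity depends on the 20 µM CaCl₂ in your recipe. Using bench buffer throughout would let background peaks into the table, and the model would treat them as hormone signaling. Omission largely prevents that background, and fluctuations still appear after ABA.

1. Prepare your complete buffer and a second batch lacking only CaCl₂. You do not need a chelator.
2. Open the stomata in the complete version for 3 h under constant light.
3. Mount each peel, perfuse with the second batch, and collect a 5 min baseline. Take a frame every 10 s for the whole run.
4. Change to 20 µM ABA in that second batch and record for 45 min.
5. Finish with 5 min in 100 mM CaCl₂. A response here shows that a nucleus without peaks had a working sensor.
6. Put other peels through the same sequence with vehicle in place of ABA, so you can see what changing solutions contributes.
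7. For each nucleus, average the baseline fluorescence to obtain F₀, and convert the trace to (F − F₀)/F₀.
8. Apply one peak detection rule to both groups, using only the 45 min treatment window, and measure the times between successive peaks.

Whether omitting calcium alters the size or shape of the ABA response is unsettled, so describe the fitted parameters as applying to this recording buffer. Send the modelers the intervals for each nucleus recorded without added CaCl₂, with the peak counts and intervals from the vehicle runs alongside.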